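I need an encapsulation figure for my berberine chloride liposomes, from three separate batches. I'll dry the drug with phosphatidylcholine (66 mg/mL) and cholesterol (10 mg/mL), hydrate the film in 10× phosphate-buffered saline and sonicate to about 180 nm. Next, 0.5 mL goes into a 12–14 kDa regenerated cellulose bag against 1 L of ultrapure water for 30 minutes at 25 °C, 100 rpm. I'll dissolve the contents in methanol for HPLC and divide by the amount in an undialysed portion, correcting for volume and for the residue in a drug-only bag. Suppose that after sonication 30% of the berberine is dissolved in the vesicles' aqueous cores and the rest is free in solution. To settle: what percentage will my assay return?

Dialysis against water suits carriers that hold their drug regardless of the surrounding salt, such as solid polymer particles. Your drug is dissolved inside a water-permeable membrane, so the method depends on that membrane staying sealed.

Your cores contain 10× PBS, roughly 3 Osm. Salt leaves the bag over minutes, while water crosses the bilayers far faster, so the vesicles swell as their surroundings dilute. A bilayer stretches only a few percent before rupturing, and vesicles of this size tolerate roughly a few hundred milliosmolar of imbalance, even with cholesterol. Losing just a fifth or so of the external salt would reach that limit, and 30 minutes should remove much more. The vesicles will repeatedly open, spill their contents and reseal, so their final size may look normal.

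Thirty minutes may also leave free berberine in the bag. Your drug-only control approximately corrects for that, but it cannot restore drug that escaped from the cores. Berberine released late will have less time to leave, which only partly masks the loss.

Your assay will therefore return well below 30%, plausibly around half that or less as a rough estimate. The exact figure depends on the bag's clearance rate and cannot be calculated from these details, and all three batches could agree on it. Dialyse against the same 10× PBS, or preferably hydrate and dialyse in 1× PBS, since high chloride also lowers berberine solubility. Run the drug-only bag in that buffer and use a time course to confirm that free drug clears while retained drug levels off.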